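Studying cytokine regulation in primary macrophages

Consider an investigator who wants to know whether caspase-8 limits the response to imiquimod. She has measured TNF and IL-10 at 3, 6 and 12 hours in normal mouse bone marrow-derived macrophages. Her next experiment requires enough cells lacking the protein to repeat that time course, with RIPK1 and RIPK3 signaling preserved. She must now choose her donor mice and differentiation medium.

Most people would try Casp8 flox/null LysM-Cre marrow in L929-conditioned medium, expecting efficient deletion. Yet this can yield only undeleted cells, possibly because a single excision kills young progenitors and lets escapers take over.

Instead, culture flox/flox LysM-Cre marrow with 100 ng/mL recombinant M-CSF. Requiring two excisions may delay complete loss until cells can survive it. This combination can work without necroptosis rescue, which would obscure the cytokine phenotype.

The mechanism remains hypothetical and success varies between laboratories, so assess yield and confirm deletion in pilot macrophages by PCR and immunoblot.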